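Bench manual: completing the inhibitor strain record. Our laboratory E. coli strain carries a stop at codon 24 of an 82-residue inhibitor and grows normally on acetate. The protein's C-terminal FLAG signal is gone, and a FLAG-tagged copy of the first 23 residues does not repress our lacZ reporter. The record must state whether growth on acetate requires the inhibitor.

1. Compare the untagged codon 24 allele with one making no peptide, such as a codon 2 stop without downstream starts. Even FLAG can silence an active fragment, so the fusion cannot establish loss.
2. Run wild type and empty vector alongside to anchor the scale.
3. Calculate (null − mutant)/(null − wild type) from normalized lacZ activity. Zero suggests loss, and about one or more indicates retention.
4. Judge acetate growth using the null, because the truncation may still work. That possibility rests on one protein's behavior, so check yours.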